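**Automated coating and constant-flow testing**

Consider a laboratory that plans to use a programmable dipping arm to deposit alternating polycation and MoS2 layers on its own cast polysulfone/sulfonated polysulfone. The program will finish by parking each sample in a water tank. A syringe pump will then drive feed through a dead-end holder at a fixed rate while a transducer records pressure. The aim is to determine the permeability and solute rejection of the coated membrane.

The last line of the program determines what is measured. MoS2 multilayers dipped onto this support can partly separate from it in water if they have never been dried, and automating the dips does not change this. At constant flow, lost coating appears as lower pressure, which is easily mistaken for superior permeability. Rejection must therefore accompany every pressure reading.

A brief drying largely prevents the separation but makes the membrane less permeable. The preferred polycation is reduced graphene oxide functionalized with poly(diallyldimethylammonium chloride), known as PrGO, whose films barely change density on drying. Its permeability falls by about 20%, so the same flow needs about a quarter more pressure. Films made with the free polymer lose considerably more. Uncoated support also becomes less permeable, and reference samples need matching treatment.

The arm should be set to deposit nine PrGO/MoS2 bilayers and halt after the last rinse. The operator then dries each sample at 60 °C for 10 minutes, avoiding complete dehydration to protect the support's pores, and afterward transfers it to the tank.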